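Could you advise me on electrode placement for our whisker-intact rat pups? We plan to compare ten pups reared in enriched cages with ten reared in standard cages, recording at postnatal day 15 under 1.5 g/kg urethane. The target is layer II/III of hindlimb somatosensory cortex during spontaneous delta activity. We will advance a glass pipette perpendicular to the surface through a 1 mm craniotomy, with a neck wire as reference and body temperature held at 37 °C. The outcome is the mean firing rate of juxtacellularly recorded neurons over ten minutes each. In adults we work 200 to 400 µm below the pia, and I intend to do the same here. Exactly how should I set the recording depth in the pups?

We want the same layer as in adults, so the question is whether a younger cortex puts it somewhere else. In a newborn it would, but by postnatal day 15 the upper-layer neurons have finished migrating and the cortex is approaching its adult thickness. Layer II/III should extend from roughly 150 µm to around 500 µm. Our window fits inside that, whereas scaling it down substantially would push the shallow end toward layer I.

Could enrichment move the boundaries enough to give us a false group difference? It can thicken cortex, but we would expect only a modest change, too small to carry the window out of the layer. A perpendicular approach also means that pipette travel should track depth closely. Soft tissue can dimple as we enter, though, making the manipulator overstate how deep we are.

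We should also ask whether urethane and delta activity change the choice. Firing will reflect the balance between active and silent periods, and superficial neurons may fire very sparsely. That could tempt us to go deeper for livelier cells, but we would then be changing the population we measure. It also creates a risk wherever we record: if enrichment recruits previously silent cells to fire slowly, and we find cells by their spikes, more activity could appear as a lower mean rate.

So let's keep 200 to 400 µm below the pia in both groups, with no age correction. I expect nearly all our cells to be in layer II/III, and I am fairly confident of that, though less so at the deep edge. We should zero at pial contact and read depth after any dimpling has relaxed. We should also find cells by the rise in pipette resistance, retaining quiet ones that we can confirm as neurons by evoking spikes after the recording.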